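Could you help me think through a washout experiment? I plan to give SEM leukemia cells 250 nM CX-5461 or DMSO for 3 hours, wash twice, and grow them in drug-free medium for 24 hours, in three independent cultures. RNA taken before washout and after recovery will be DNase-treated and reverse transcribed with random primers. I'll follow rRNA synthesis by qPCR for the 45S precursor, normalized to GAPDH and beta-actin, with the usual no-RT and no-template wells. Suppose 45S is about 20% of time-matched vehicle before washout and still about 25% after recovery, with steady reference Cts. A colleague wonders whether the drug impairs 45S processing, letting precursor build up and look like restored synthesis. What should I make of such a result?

I start with why 45S abundance can stand in for synthesis at all. The assay grew up in proliferating mammalian cells, where the precursor is made rapidly and its 5′ leader is removed within minutes to tens of minutes, so the pool tracks recent transcription. SEM cells are that kind of material, and both 3 and 24 hours are long compared with this turnover. Random priming suits a precursor without a poly(A) tail, and the DNase and no-RT wells cover the abundant rDNA.

Could the drug undermine that rapid turnover? Nucleolar stress can slow processing, so the colleague's mechanism is reasonable. But slower processing raises the amount of precursor per transcript made. If its lifetime doubled, a reading of 25% would mean synthesis at roughly 12% of vehicle. That would matter if 45S had rebounded, but here there is hardly any rebound to explain. To hide a full recovery, the precursor would have to disappear about four times faster than normal, which is the opposite of the proposed defect, and I see no reason to expect it.

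I also wonder about the denominator, since treated cells may arrest or begin dying over a day. Yet the references would have to be inflated about fourfold, or two cycles, to manufacture this result. Steady Cts for both genes at comparable RNA input make that unlikely.

I would therefore read the result as rRNA synthesis remaining strongly suppressed 24 hours after washout, with little or no recovery. I would not call the shift from 20% to 25% partial recovery, as it is only about a third of a cycle. Impaired processing would, if anything, mean the suppression is deeper than measured. The experiment does not distinguish drug retained in the cells from a lasting change to the transcription machinery, but the conclusion that a three-hour exposure has a persistent effect stands.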